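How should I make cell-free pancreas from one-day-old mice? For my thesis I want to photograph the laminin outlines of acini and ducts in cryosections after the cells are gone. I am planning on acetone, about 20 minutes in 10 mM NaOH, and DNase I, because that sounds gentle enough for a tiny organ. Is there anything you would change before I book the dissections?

Yes, add a five-minute crosslinking step at the very beginning. With your plan as written, newborn mouse pancreas caves in. You will still get laminin signal, but the outlines will be crumpled and interrupted. Keeping the NaOH short and weak doesn't save them. Perhaps the matrix is too immature, or perhaps this particular processing damages it. The cause is unsettled, but the remedy works.

Drop each fresh pancreas into 5 mM EDC in 0.1 M MES, pH 4.7, and rock it for 5 minutes at room temperature. EDC is a carbodiimide that links carboxyl groups to amines. Tissue treated this way keeps a native-looking layout and basement membranes, yet still loses its cellular staining.

Wash with water, and do so again at each change of reagent. Use two successive one-hour acetone baths, your 10 mM NaOH until the tissue turns clear, and 2 hours at 37°C with 500 U of DNase I. Order the EDC and MES now, and treat every pancreas before it touches acetone.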